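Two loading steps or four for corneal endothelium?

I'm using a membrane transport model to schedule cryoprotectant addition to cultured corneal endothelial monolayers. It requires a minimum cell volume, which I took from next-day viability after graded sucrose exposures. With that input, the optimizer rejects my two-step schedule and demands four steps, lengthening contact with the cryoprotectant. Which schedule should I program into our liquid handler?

Top answer: Hold off, because those extra steps rest on a bound that may be specific to sucrose. Endothelial layers can survive NaCl better than sucrose at nominally identical osmolalities. That isn't a universal finding, so run osmometer-matched series of both on your own cultures. Choose an osmolality that spares cells in each, enter isotonic osmolality divided by that value as the relative osmotically active volume floor, and optimize again. Better survival in salt alone doesn't justify two steps, so four may stand. Validate the resulting schedule through complete loading and removal.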